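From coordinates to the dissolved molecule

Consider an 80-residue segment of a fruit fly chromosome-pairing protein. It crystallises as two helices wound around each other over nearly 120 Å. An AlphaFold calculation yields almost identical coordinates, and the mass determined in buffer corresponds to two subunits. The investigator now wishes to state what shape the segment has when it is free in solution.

These observations leave the shape undecided. Lattice and predictor may choose the same alternative packing, while mass cannot separate an extended pair from two bundled hairpins.

Record small-angle X-ray scattering as the dimer leaves a size-exclusion column. Read its length from the limit of the pair-distance distribution, and obtain its cross-sectional radius from the slope, −Rc²/2, of ln[qI(q)] versus q², with qRc under 1.3. An extended pair should measure roughly 120 Å with a radius of 8–9 Å. Values near 60 Å and 10–14 Å indicate that each chain probably contributes two helices.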